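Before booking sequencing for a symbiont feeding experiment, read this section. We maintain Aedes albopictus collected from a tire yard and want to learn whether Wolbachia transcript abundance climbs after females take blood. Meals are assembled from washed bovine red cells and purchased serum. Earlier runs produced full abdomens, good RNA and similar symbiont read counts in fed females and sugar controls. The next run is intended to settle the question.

1. Check the serum label. Purchased serum is often heat-inactivated, which disables components active in the midgut and can hide a Wolbachia rise. Repeating that meal cannot settle the question.
2. Obtain unheated serum, split each donor's supply, and heat half at 56°C for 30 minutes. Mix each half 1:1 with the same cells to isolate heating. Check complement activity by hemolysis, since storage can reduce it.
3. Confirm Wolbachia carriage, then feed both meals and sugar in parallel. Collect at least four pools of five abdomens per group at six hours, and preferably later, because responses vary with time.
4. Deplete ribosomal RNA, because poly(A) selection loses bacterial transcripts. Calculate symbiont reads divided by host-mapped reads, times one million.
5. Estimate all three contrasts with confidence intervals. Unheated versus sugar best represents natural feeding, unheated versus heated measures heating, and heated versus sugar describes only processed blood.
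6. Verify with groEL RT-qPCR, adding DNA qPCR to separate bacterial numbers from transcription.

Evidence is limited and complement's role is unproven, so rely on your own effect estimate.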